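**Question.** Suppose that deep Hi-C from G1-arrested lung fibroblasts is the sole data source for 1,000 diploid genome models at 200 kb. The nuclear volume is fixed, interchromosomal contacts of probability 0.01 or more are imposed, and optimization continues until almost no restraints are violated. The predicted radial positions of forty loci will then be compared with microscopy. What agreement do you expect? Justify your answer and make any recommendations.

**Model answer.** One might fear that replicating and mitotic cells would blur the map, but the G1 arrest deals with that. More important is that evidence must meet a preset standard before it is considered. A standard drawn from the clearest examples fails the real cases that resemble them least, so its mistakes fall on one group and don't average out. For example, antibodies against the motif phosphorylated by the kinase Akt also bind partial matches. Someone who lists only perfect matches overlooks real sites, and may mutate the sole listed site only to find that the signal persists.

Here the overlooked contributors are infrequent contacts between chromosomes, whose sheer number makes them decisive for placement. I therefore expect distorted radial positions and too little A/B segregation, although I cannot say which way each locus will move. Having few violations offers no reassurance, since an omitted contact cannot be violated. The disagreement might wrongly be blamed on the microscopy.

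I would set the final interchromosomal cutoff to about 0.002, separately from the intrachromosomal one. A small relaxation to 0.008 is not enough, because contacts found in only two to seven structures are collectively essential. I would add contacts from high to low probability, alternating assignment and coordinate optimization until each stage converges. As support for 0.002 comes from simulated data, the forty loci should stay out of the fitting to provide an independent test.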